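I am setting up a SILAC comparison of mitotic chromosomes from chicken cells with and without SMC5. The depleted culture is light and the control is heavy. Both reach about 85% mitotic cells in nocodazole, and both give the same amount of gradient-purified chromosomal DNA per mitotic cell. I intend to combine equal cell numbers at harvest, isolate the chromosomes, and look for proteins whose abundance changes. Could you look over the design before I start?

Combine equal cell numbers at harvest, just as you propose. Purifying each population alone and then matching DNA amounts becomes necessary when a depletion makes chromosomes less likely to survive isolation, as condensin loss appears to do. Your cultures yield the same chromosomal DNA per mitotic cell, so neither is being lost preferentially, and early mixing gives you the benefit of shared handling errors. Purify the mixture, confirm that core histone ratios sit near one, and report log2(R_protein/R_H4), with R as light/heavy, to remove any small counting error.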